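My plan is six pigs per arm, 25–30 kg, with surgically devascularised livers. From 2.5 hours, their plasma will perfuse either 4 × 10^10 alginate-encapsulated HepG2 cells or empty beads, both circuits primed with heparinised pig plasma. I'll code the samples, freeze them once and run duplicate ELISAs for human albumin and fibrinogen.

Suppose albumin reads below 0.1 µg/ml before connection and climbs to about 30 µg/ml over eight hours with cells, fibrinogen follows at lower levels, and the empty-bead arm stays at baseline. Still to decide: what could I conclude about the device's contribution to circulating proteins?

The obvious reading is that the encapsulated cells secrete human albumin and fibrinogen while perfused with liver-failure plasma, and that these proteins reach the pig's circulation.

Could the antibodies be detecting pig proteins instead? Pig albumin is present at roughly 30 mg/ml, so even 0.1% cross-reactivity would give a signal as large as mine. But the pre-connection samples already contain all that pig albumin and read below 0.1 µg/ml, and it cannot rise the 300-fold needed to explain the result. The empty-bead arm also gets the same surgery and priming plasma, and stays flat for both proteins. Cross-reactivity therefore explains neither rise.

The amount is plausible too. Assuming roughly 2 litres of plasma in pig and circuit, 30 µg/ml represents about 60 mg. That is around 4–5 µg per million cells per day, which is reasonable for HepG2 cells, and somewhat underestimates output because some albumin leaves the vessels.

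The reading holds. I could conclude that the device delivers human albumin and fibrinogen to the circulation over eight hours, with albumin accumulating to about 30 µg/ml. At roughly 0.1% of circulating albumin, this demonstrates secretory function during treatment while adding very little to the total pool.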